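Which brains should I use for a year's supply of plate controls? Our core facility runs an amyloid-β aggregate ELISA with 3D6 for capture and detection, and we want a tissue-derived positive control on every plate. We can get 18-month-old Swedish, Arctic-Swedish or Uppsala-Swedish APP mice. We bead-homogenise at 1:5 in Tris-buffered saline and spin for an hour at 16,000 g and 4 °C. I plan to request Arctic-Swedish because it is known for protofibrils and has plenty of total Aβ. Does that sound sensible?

With that spin, I would make Uppsala-Swedish your first candidate. What matters most is how easily the deposits disperse and whether your centrifuge then removes the pieces.

Arctic-Swedish and Swedish mice form dense plaques, whose cores should mostly pellet, taking much of that total Aβ with them. Uppsala-Swedish Aβ aggregates rapidly into diffuse deposits. Homogenisation probably breaks these into fragments that stay suspended at 16,000 g, so this line can give the strongest signal despite having less Aβ and fewer small oligomers. At 100,000 g the order can reverse, and I would then favour the other two.

1. Fix your buffer, homogenisation, spin and antibody pair. Disregard published rankings obtained under substantially different conditions.
2. Prepare a pilot supernatant from each line. Split it, spin one part at 100,000 g, and assay both parts in dilution series.
3. Calculate the sedimentable share as 1 − C100/C16, where C100 and C16 are the concentrations after the respective spins.
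4. Multiply each 16,000 g supernatant's volume by the dilution factor that reaches your target control signal. Choose the line giving the most working material. You need to measure this, because plaque appearance cannot predict the size of the advantage.
5. If the sedimentable share is high, handle the control as a suspension. Keep homogenisation constant, avoid further clarification and mix while dispensing. Check that the first and last aliquots agree and that signal survives freezing. A year of storage needs its own stability testing.

Repeat the pilot if you change antibodies. For example, mAb158 can stain diffuse deposits poorly yet recognise aggregates in extracts, so test the actual fraction. Also avoid labelling the control as rich in small oligomers merely because it reads high.

The evidence for this ranking is narrow, and release from plaques is a likely explanation that remains unproven. Your pilot should decide the order.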